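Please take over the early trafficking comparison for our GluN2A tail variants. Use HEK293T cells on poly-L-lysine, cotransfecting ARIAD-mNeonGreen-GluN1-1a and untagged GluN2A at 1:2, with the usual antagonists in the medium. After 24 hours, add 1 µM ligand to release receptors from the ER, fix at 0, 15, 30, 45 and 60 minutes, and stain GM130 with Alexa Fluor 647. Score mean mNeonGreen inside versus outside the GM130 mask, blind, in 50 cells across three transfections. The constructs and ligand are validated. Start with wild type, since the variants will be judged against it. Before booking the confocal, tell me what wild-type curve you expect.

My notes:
My first sketch is the textbook pulse, low at zero, peaking in the Golgi around 30 minutes and easing by 60. That shape requires a good share of the green protein to arrive together and linger, so I need to decide whether this receptor will oblige.

The optics seem harmless. mNeonGreen tolerates fixation, has had a day to mature, and is well separated from Alexa 647. ER crowded around the Golgi in these small cells will contaminate the mask, but time zero captures that offset. Excitotoxic rounding could distort the ratio, though the antagonists should cover a one-hour release.

What I can't dismiss is that the tag reports all GluN1-1a. Ligand dissolves the aggregates, but the subunit keeps its own ER retention signal until it assembles with GluN2A. The 1:2 ratio helps supply partners without making assembly fast or complete. Receptors may therefore trickle through the Golgi against a bright, stationary ER background. NMDA receptors can also reach the surface carrying immature glycans, so some may spend little time in the conventional stack or bypass it. Validated constructs and ligand don't guarantee accumulation under GM130.

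That matters because slow export, quick transit and bypass could all leave the ratio unchanged, exactly as a variant stuck in the ER would. Fifty cells would just measure that ambiguity precisely, and I could end up calling a defective tail normal.

I expect wild type to stay close to its starting ratio through 60 minutes, with at most a shallow rise and no clear peak, although labs differ on whether this receptor visibly accumulates in the Golgi. I think that is somewhat more likely than a usable wave, though far from certain. Before booking the full series, I'll run one wild-type time course with sister coverslips surface-stained without permeabilization, with and without ligand, extending those to a few hours. If receptors reach the surface while the Golgi ratio stays flat, I'll compare the variants by surface delivery.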